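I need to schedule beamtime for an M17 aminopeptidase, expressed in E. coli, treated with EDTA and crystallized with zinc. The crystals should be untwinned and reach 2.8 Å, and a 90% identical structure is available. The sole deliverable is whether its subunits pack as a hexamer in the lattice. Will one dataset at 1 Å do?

Phasing is the obvious worry, but so close a relative should make molecular replacement straightforward.

I would, though, be entering the metal's identity untested, and errors in fixed inputs leak into fitted ones. Manganese from the host can survive this treatment at both sites, then masquerade as zinc with lowered occupancy or raised B-factors. That may well happen here.

To hurt me, the leak would have to reach the quantity I report. Five electrons per metal can change local parameters, but cannot rearrange whole subunits, and their arrangement is all I'm asked for.

I'll book one ordinary dataset, solve it by molecular replacement, generate the symmetry mates and inspect the interfaces. The packing answer will be the same with either metal.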